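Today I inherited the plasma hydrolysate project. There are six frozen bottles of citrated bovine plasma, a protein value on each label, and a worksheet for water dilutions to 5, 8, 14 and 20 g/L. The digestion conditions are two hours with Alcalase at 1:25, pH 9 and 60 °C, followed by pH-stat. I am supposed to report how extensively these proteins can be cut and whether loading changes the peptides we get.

What else changes down that worksheet? Salts and anticoagulant follow the protein exactly. I am tempted to trust 5 g/L as a clean baseline, but it carries as much of them per unit of enzyme as 20 g/L does. Dialysable material can hide about a third of the attainable degree of hydrolysis (DH) even there, so removing it comes first.

1. I will pool the bottles and save an untreated portion.
2. I will dialyse the remainder cold against distilled water in roughly 14 kDa tubing. I can stop changing the bath once its conductivity holds near that of fresh water, around 1 µS/cm.
3. I will determine protein in the recovered plasma. Dialysis changes the concentration, so using the labels would spoil my loadings, enzyme doses and DH values.
4. I will rewrite the worksheet and digest all four loadings, with untreated partners at 5 and 20 g/L.
5. I will compute DH (%) as 100 × V × N / (m × α × h), with V as millilitres of base, N as normality, m as grams of protein, α as 0.992 and h as 8.3 meq/g.
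6. I will compare the levels and trends, and measure free amino groups to check that any gap extends beyond the titration.

If the dialysed curve sits higher and loses its slope, I cannot blame protein concentration for the untreated decline. I also cannot single out citrate without adding it back. The responsible solutes are unidentified, and the evidence is too narrow to promise the same gain in our plasma.

For the peptide question, I will stop further digests at a matched DH and compare size distributions, since equal cleavage can yield different fragments. My report will keep the untreated results too, because those apply if production skips desalting.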